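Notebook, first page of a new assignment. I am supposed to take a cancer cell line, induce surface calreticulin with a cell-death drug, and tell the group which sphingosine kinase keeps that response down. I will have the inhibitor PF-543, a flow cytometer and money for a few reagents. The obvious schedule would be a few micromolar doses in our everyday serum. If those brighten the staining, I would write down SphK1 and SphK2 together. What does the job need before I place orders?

That schedule would leave me without an answer. Micromolar PF-543 inhibits both enzymes, which doesn't show that both need inhibiting. I need a nanomolar dose that singles out SphK1.

In DLD-1 colorectal cancer cells in lipid-stripped serum, 100 nM adds roughly 40% to the calreticulin brought out by ABT-263 and AZD-5991, most likely through SphK1 alone. I can't assume that for another line or drug. But if mine behaves similarly, my schedule would miss it and drag SphK2 into the conclusion. So I'll order ordinary and stripped fetal bovine serum from the same lot, plus siRNAs.

I'll let the cells settle for 24 hours in complete medium, rinse them, and change to 5% of either serum. I'll tune the death drug until both media give comparable signals with room to rise. Then each gets vehicle, 100 nM PF-543 or 5 µM as my positive control, with and without the death drug, for 20–24 hours. After cytometry, I'll divide the drug-plus-inhibitor signal by the drug-only signal from the same medium.

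Success at 100 nM in ordinary serum means I stay there. Success only in stripped serum means I move. Two failures send me to the positive control and a check that SphK1 was really inhibited, before I entertain SphK2 or an off-target effect. Last, I'll silence each isoform and look for the loss that copies the inhibitor and makes it nearly redundant.

My benchmate, reading this, asks, "What would make the two sera differ, and does your plan hang on that?"

I have only guesses. Ordinary serum could supply the enzymes' product, sphingosine-1-phosphate, and mask inhibition, or drug binding or other lipids could matter. The sera may not differ at all. My plan depends on none of these, because I choose the medium by the measured response. I'm ordering both and putting 100 nM on the first plate.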